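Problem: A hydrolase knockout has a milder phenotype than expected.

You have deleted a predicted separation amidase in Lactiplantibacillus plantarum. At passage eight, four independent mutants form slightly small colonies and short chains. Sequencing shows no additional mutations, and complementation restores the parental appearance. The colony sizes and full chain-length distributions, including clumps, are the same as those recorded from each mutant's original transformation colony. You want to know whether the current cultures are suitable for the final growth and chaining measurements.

Measurements of a separation mutant describe it at a particular point in its passage history. Some mutants start out severely impaired and improve over a few transfers without any suppressor showing up in their sequence. A mild result is therefore doubtful when only passaged cultures have been examined.

In your case, the original colonies were measured, and all four mutants still match them, including at the long end of the chain distribution. The defects have not faded over those eight passages, so there is no reason to rebuild the strains or run another passage series.

Go ahead with the current cultures. Grow the mutants, parent and complemented strains together, measure colony diameters at a fixed time, and count cells per chain in gently prepared wet mounts. Treat each independent mutant as a biological replicate. Report the mild growth and separation defects, giving the passage number and noting the agreement with the first colonies. That agreement applies to these two traits from isolation onward, as it cannot show what happened while the first colony was forming.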